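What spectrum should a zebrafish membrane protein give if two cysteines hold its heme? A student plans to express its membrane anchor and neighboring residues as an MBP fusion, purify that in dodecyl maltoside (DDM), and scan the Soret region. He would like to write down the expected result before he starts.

Two thiolates give bands near 370 and 450 nm, provided both remain attached through purification. Detergent conditions can change that pattern: a human transferrin receptor fusion shows it in Triton X-100 but peaks near 385 nm in DDM at twice the percentage. The fish protein might do likewise, so a single band would not exclude the site. He should therefore divide one membrane batch between fresh Triton (1% for extraction, then 0.1%) and DDM (2%, then 0.2%) and compare imidazole-free spectra. If they match, either serves. If only one reproducibly gives both bands, he should compare wild type and cysteine mutants using that complete recipe.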